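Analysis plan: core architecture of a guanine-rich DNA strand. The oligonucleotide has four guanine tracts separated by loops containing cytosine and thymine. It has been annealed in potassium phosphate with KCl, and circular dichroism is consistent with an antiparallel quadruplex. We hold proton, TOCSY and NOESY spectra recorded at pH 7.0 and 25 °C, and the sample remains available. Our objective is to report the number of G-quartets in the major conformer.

The count will rest on a pH titration. If loop cytosines pair on an outer quartet, their protonation exchange can erase all four of its imino signals near neutrality, so the existing spectra could show four layers as three. A cold spectrum is no substitute, since loop motion may persist.

We will measure the same folded sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. It will not be reannealed, which would alter the conformer mixture.

The primary result will be A/(4a), where A is the major conformer's total Hoogsteen imino area and a is its mean resolved one-proton area. We will evaluate it where intensity is greatest, probably below pH 6, and confirm each quartet by cyclic H1–H8 NOEs. Alkaline points will serve only as support, because solvent exchange also removes iminos.

The result will be applied to pH 7.0 only if the aromatic fingerprint and conformer ratios persist. Evidence for this effect is narrow and its mechanism is inferred, so we will also accept a constant count as an outcome.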